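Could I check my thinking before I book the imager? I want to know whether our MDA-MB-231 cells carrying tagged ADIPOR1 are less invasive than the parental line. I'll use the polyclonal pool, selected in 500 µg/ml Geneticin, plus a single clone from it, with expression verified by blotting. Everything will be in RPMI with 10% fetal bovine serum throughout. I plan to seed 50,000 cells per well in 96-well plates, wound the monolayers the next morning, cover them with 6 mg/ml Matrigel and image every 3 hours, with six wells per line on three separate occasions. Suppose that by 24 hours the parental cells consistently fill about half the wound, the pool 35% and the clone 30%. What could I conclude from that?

That reads as reduced invasion, by about 30% in the pool and 40% in the clone, and their agreement argues against a clonal quirk. Could the selected cells simply be dividing more slowly? MDA-MB-231 cells double roughly every 30 hours, and confluence slows them further. Even a 20% lower growth rate would leave only about 10% fewer cells after a day. To explain your gap, they'd need to be close to arrest, which you would have noticed while expanding them. Early wound filling mostly reflects cells moving in. You could conclude that both tagged ADIPOR1 lines invade Matrigel less than the parental line in this assay, so book the imager.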